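A dissected mouse placenta comes away with maternal cells attached. Their RNA makes fetal genes appear to prefer the maternally inherited copy. Correcting against whole uterine lining can leave false preferences behind, probably because the cells at the contact surface have an unusual expression pattern.

Immunologists face a related problem when they treat display of a peptide to T cells as evidence that an antibody carried it into the cytosol. Some fusions load the display molecules directly from outside. Both assays award an interior location to material that was only at the edge.

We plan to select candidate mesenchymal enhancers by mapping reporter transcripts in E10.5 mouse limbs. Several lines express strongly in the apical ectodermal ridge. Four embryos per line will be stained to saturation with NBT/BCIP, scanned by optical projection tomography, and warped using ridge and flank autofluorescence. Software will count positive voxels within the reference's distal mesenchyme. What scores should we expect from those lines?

The counted region directly borders a strong source. The ridge corresponds to the attached maternal cells or externally loaded peptide, and the mesenchyme to the compartment that receives the credit. Saturated stain conceals the ridge's anatomy, and such signal is known to map inward rather than open a gap, probably because of limited resolution and misplaced landmarks. Expect inflated scores, with ridge-only enhancers appearing active in mesenchyme.

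The size of the error is unmeasured, so there is no standard correction. Whereas redesigning a peptide fusion can block outside loading, changing the stain can only reduce this overlap.

1. Detect ridge-expressed reporters with a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde.
2. Map a known ridge-only transcript, such as Fgf8, in the same way.
3. Mark lines whose signal reaches a similar depth as unresolved.
4. Section those lines before accepting or rejecting mesenchymal activity.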